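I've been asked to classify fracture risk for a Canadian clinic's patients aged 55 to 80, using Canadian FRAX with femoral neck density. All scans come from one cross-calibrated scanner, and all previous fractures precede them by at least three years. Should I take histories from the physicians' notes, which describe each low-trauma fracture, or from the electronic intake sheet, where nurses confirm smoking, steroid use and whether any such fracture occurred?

Differences between machines would be the usual worry, but there's only one scanner. What bothers me is that the sheet, like FRAX itself, gives quite different people the same label. When a minority departs sharply from the rest, a shared estimate spreads its excess thinly over everyone.

I remember this from reward-search experiments. Hiding a demonstration leads a few adults, for unknown reasons, to copy every choice, even the failures. Averaged together, everyone just seems slightly forgetful.

My equivalent of the copiers is patients with vertebral or repeated fractures. Even with bone density entered, FRAX underestimates their risk, and the sheet would leave me unable to find them. Some would be classed too low.

So I'll use the notes, counting distinct low-trauma fractures outside the skull, neck, hands, ankles and feet. After running FRAX with "yes" entered, I'll multiply major osteoporotic fracture probability by 1.3 for anyone with a clinical vertebral fracture or at least two fractures, without doubling up. With at least two, I'll also multiply hip probability by 1.7. I wouldn't have guessed it, but a lone old hip fracture needs nothing added. Only then will I apply the 20% major fracture and 3% hip thresholds.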